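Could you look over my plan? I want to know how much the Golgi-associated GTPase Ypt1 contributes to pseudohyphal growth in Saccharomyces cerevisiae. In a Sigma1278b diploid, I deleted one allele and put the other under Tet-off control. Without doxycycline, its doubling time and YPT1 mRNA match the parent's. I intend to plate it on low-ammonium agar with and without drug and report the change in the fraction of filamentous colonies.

Your no-drug control has no YPT1 allele under native regulation. It could therefore filament badly already, which doubling time and mRNA would not necessarily reveal. Your plates would then show only the extra loss from repression and could miss most of the gene's contribution. Only a filamentation assay will tell us whether this applies to your strain.

First, integrate YPT1 with roughly 1 kb of each native flank into the conditional strain. Choose a doxycycline dose that reduces the message while barely slowing growth. Plate the parent, conditional strain and add-back together under both conditions, using several independent cultures.

From the filamentous fractions, report untreated/parent, repressed/untreated and their product, repressed/parent. Divide the repressed value by any fold change the drug causes in the parent.

Judge untreated/parent first. If its confidence interval stays close to 1, your planned comparison will do. A shortfall that the add-back repairs counts toward Ypt1's role, even if doxycycline adds nothing. Without repair, suspect the constructs or a stray mutation. Finally, confirm the pattern in a separately derived transformant.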